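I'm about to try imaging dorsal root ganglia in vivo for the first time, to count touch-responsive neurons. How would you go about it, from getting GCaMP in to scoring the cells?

I'd image L4 in anaesthetised mice expressing GCaMP6s while stimulating the hind paw. For broad labelling, inject about 5 µl of AAV9-CAG-GCaMP6s at around 10^13 vg/ml intrathecally and wait three to four weeks. Advillin-Cre crossed to Ai96 gives more even coverage if you have time to breed, while a subtype Cre line suits a defined population.

- Use 1.5 to 2% isoflurane and hold the body at 37°C. Remove the bone over the ganglion, leave its sheath intact, and keep it under warm saline.
- Clamp the vertebrae on both sides and lift the trunk slightly to reduce breathing motion. Practise on cadavers first, and have gelatin sponge ready for bleeding.
- Image at 5 to 10 Hz with a long-working-distance 10x objective. Widefield or confocal covers many cells, while two-photon separates overlapping ones better.
- Apply brush and 0.07 to 2 g von Frey filaments, five times each, about 30 seconds apart. Leave pinch until last because it sensitises.
- Correct motion, outline somata and subtract local background. Start by requiring 20% ΔF/F and five baseline standard deviations on at least three trials, checking false positives against sham trials.

Finish with sciatic stimulation strong enough to recruit C fibres. This gives you a denominator of functioning, labelled neurons, so you can report the touch-responsive percentage for each mouse.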